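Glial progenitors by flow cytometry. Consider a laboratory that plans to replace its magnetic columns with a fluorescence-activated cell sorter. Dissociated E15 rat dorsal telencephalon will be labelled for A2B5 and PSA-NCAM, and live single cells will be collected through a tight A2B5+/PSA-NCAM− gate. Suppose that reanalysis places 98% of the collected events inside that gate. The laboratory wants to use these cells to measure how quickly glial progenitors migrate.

Reanalysis shows how accurately the instrument collected the chosen surface phenotype. In this tissue, that phenotype includes neurons, because a subset of them carries A2B5. Roughly three quarters of the A2B5+/PSA-NCAM− fraction can be expected to express βIII-tubulin. A more precise instrument reduces carryover of unlabelled cells, but still collects neurons that meet the gate. An immediate migration assay would therefore track mostly neurons.

The separation is completed in culture. Sorted cells are seeded on fibronectin/laminin in DMEM-F12 supplemented with Bottenstein–Sato additives and 10 ng/mL bFGF, then grown for seven days with two passages. The choice of growth factor matters, since the neurons survive poorly in this medium but persist when PDGF-AA takes the place of bFGF.

By the end of the week, a stained sample should show A2B5, nestin and Sox2 with no detectable βIII-tubulin. The laboratory should accordingly book the sorter a week ahead of the migration assay and make its measurements on the twice-passaged cells.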